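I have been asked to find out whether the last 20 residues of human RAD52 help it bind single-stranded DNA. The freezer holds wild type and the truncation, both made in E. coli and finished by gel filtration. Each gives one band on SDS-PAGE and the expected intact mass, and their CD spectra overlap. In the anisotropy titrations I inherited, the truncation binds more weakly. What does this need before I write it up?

I should run both proteins on high-resolution cation exchange, identify the peaks by electron microscopy, and repeat the titrations comparing open rings with open rings. RAD52 can also form closed rings, which elute later, pass the same quality checks, and may bind ssDNA roughly tenfold more weakly. C-terminal deletions can enrich them, so my truncation could look defective while its open rings work normally. Only a defect that survives matching suggests a further role for the tail. Labs disagree on whether both forms occur, so I must check our own preparations.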